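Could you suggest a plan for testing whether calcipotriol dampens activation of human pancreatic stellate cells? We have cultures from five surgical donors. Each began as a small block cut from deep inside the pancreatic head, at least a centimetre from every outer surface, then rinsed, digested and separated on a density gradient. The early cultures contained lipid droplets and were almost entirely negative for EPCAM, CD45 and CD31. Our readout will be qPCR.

Your usual purity checks are a reasonable basis for going ahead. They become misleading when the digest includes the organ's covering, as it does with a whole mouse pancreas. Surface mesothelial cells can then collect with stellate cells and escape those markers. Your blocks came from deep parenchyma, so that covering never entered the tube, and there is no reason to add a purification step for it.

1. Use all five cultures at the same early passage and seeding density, because time on plastic itself promotes activation.
2. Divide each donor's cells among vehicle, calcipotriol, TGF-beta, and TGF-beta plus calcipotriol. Match the solvent and serum across wells.
3. Harvest at a fixed time, such as 48 hours, and check viability in parallel wells.
4. Measure ACTA2 and COL1A1 against two stable reference genes. Include CYP24A1 to confirm that the vitamin D receptor responded.
5. Average the technical replicates and compare delta Ct values within donors, treating your sample size as five.

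A consistent decrease with preserved viability can be read as reduced stellate activation.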